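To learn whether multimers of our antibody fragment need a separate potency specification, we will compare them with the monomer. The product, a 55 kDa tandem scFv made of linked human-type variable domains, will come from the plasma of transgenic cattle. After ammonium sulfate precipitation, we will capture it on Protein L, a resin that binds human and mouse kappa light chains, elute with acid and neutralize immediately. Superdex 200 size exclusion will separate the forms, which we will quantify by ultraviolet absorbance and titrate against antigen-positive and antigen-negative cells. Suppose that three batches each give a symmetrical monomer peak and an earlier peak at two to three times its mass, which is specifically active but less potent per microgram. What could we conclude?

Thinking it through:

An earlier peak at two to three times 55 kDa lies at about 110 to 165 kDa. That fits dimers or trimers, but it also fits bovine IgG at 150 kDa, which Superdex 200 would separate poorly from them. Protein L binds bovine immunoglobulin weakly at best, and most cattle light chains are lambda, which is reassuring. However, plasma carries roughly 20 mg/ml IgG, and ammonium sulfate precipitates it efficiently. If your product were present at 0.1 mg/ml, for example, carrying over just one part in a thousand of that IgG would add a fifth as much protein as the product itself.

Ultraviolet absorbance would count all of it as multimer. A peak containing one part fully active dimer and two parts IgG would then look a third as potent per microgram, while remaining perfectly antigen-specific. Antigen-negative cells would not expose an inert passenger, and three batches could simply repeat the same carryover.

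The forms may also keep exchanging after collection. Tandem scFvs can associate by swapping domains, particularly after acid exposure, and may dissociate when diluted into warm assay medium. Distinct peaks and a symmetrical monomer argue against rapid exchange on the column, though not against slow exchange over hours. That would tend to make the fractions more alike, so it is an unlikely cause of your potency gap. Simple tailing of monomer is also a poor explanation for the activity, since the larger material elutes first.

You could therefore conclude that the earlier fraction contains active product and has less activity per microgram of total protein, but not yet that multimers are intrinsically less potent. I regard host IgG as a substantial risk, although I cannot predict its share. Measure the composition of that peak by quantitative mass spectrometry, then, if bovine protein is present, remove it and repeat the titration on equal amounts of scFv. A gap that persists would justify a separate multimer specification, while one that disappears would call for an impurity limit.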